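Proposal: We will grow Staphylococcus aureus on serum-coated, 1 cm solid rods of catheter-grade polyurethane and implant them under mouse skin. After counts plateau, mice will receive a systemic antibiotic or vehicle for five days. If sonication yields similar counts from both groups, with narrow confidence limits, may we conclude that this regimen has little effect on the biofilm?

Review: A negative result with an externally supplied agent invites the question of whether it reached its target. In whole mouse embryos, for instance, faint gene expression in dense facial tissue can be missed, possibly because probes penetrate badly.

With subcutaneous catheter pieces, the corresponding trouble needs a lumen. This stagnant channel gets plugged by tissue and immune cells, probably shielding its bacteria, which is why tubes are split and implanted open side down for treatment studies.

These implants are solid, however. There is no channel to plug, and the biofilm already lies on the surface facing the tissue. Implant the rods whole, as planned, and compare mean log counts per mouse. The supposed result would support your conclusion for this regimen in this model.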